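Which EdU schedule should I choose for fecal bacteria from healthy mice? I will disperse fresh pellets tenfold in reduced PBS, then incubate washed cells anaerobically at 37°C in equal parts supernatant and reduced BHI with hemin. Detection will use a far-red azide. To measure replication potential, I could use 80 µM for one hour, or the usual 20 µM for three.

Whenever cells must perform in a diluted liquid, ask whether they are fed, because a shortage can silence them on any schedule. Retinal cells in clear buffer without fuel, for example, show no nitric oxide response to red light.

That trouble requires an inadequate medium. Diluted fecal supernatant on its own appears to be one: it gives essentially no EdU labeling, probably because it cannot sustain replication. But yours is half BHI, and with healthy mouse feces that mixture labels about as well as pure broth. It also suits your aim of measuring potential.

So keep the medium as it is and take the second option. Shorter incubations weaken labeling, while 80 µM adds little. Use 20 µM for three hours, then fix in 40% ethanol.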